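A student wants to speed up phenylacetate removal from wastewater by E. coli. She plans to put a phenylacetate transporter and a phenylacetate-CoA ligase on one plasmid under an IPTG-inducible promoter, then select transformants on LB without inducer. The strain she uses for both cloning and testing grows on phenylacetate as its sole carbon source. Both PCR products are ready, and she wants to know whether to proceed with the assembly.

**1. When can a transporter and a CoA ligase be hard to clone together?**

Trouble can arise when the host cannot metabolize the thioester they make. Uninduced promoters leak, and rich medium can supply traces of substrate, so the small CoA pool may gradually become trapped. This is the likely, though unconfirmed, reason that benzoate uptake and activation can resist cloning in E. coli. The remedy there is to include a thioester-consuming enzyme on the same plasmid.

**2. Which fact decides whether that concern applies here?**

Her strain grows on phenylacetate. E. coli does this by making phenylacetyl-CoA and degrading it to central metabolites, which returns CoA to the pool. The ligase therefore feeds a working pathway, and an added consumer would supply something the host already has.

**3. What should she do?**

She should assemble the two genes as planned, plate on LB with antibiotic, and sequence a few colonies. She can then induce a verified clone and compare its phenylacetate removal with that of an empty-vector control.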